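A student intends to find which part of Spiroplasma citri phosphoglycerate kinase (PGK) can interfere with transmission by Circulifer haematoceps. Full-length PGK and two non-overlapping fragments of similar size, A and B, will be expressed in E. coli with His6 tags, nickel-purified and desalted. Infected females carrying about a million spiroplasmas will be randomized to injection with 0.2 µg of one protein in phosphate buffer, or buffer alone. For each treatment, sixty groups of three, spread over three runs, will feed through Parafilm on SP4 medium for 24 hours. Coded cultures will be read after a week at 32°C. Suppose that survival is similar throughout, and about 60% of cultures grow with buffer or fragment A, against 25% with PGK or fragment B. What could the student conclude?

Each protein injection delivers more than a PGK sequence. The His6 tag could bind surfaces, and foreign protein or residual E. coli material could provoke immunity or reduce feeding without killing the insects. To explain the result, however, these effects would have to more than halve positive cultures with PGK and B while doing nothing with A. Fragment A shares the tag, host and purification, and at equal mass supplies about as many tags as B and at least twice as many as PGK. Its match to buffer makes a general tag or protein effect unlikely.

Residual imidazole or nickel could harm spiroplasmas, but desalting removes most of both, and A should carry similar traces. Any material passed through saliva into SP4 would be diluted enormously. Phosphate buffer, wounding, Parafilm and medium are common to all groups, so they cannot readily produce this pattern.

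The difference is also substantial, at about 36 versus 15 positive cultures out of 60. If the three insects transmit independently, that corresponds to roughly 26% versus 9% per insect.

The student can reasonably conclude that fragment B contains a region sufficient to reduce transmission into artificial medium, about as strongly as full-length PGK at the same injected mass, while A has no detectable effect at that dose. This does not establish equal molar potency, or exclude a role for A within the folded protein. Competition for a vector binding site is a plausible mechanism that remains to be tested, and subdividing B is the natural next step.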